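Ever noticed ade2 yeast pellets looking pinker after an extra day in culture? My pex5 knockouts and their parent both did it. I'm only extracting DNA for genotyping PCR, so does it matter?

That's normal for ade2 strains, and it won't matter for genotyping PCR. As the culture uses up its adenine, the cells turn on purine synthesis, and the intermediate that builds up at the blocked Ade2 step forms a red pigment in the vacuole. Since the parent does it too, there's no reason to blame the pex5 deletion.

Extract as usual. Older cells have tougher walls, so if a quick prep gives a weak band, repeat it from a fresh overnight culture.

If you later use these strains for fluorescence work, add extra adenine to about 100 mg/L and harvest in log phase, because the pigment autofluoresces.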